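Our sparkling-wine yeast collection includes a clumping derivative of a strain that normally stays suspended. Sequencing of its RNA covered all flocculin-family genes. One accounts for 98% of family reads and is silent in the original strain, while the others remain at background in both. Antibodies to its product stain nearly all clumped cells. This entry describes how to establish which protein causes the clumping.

The usual approach pursues the unique, well-stained candidate, which can mislead when a second abundant flocculin shares the cell surface and does the binding. Here only one is expressed above background, so proceed normally.

1. Make that protein's binding domain alone, because no rival warrants parallel work.
2. Measure its binding to yeast cells against a non-binding control, because staining shows only location.
3. Titrate its Fab fragments against clumps beside irrelevant Fab, to test whether clumping needs it.
4. Assign the adhesin when staining, binding and disruption agree.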